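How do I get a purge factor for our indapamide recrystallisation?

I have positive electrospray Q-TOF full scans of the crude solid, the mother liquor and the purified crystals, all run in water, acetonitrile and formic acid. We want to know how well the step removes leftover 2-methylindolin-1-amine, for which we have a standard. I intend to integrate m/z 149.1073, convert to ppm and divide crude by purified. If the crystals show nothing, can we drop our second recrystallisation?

Best answer: Your peak areas count whichever ions survive the electrospray source, and this amine readily loses two hydrogens to oxidation. It can arrive mainly as [M+H−2H]⁺, at m/z 147.0917. Crystals that look clean at 149.1073 may therefore still contain it.

Extract both masses separately, starting at ±0.003 Da, with 147.0917 as your main trace. Do not insist on seeing 149.1073 at low levels.

Integrate only at the retention time of your standard. The oxidation product 2-methylindol-1-amine also gives exactly 147.0917, and counting it would distort your purge factor. Inject that compound too if you can get it.

The evidence for this ion preference is thin, so run fresh amine in full scan at low collision energy, then keep whichever ion gives the best reproducible signal-to-noise ratio in spiked indapamide. Check that response and ion ratio hold across concentrations, run order and both solids.

Now divide the crude level by the purified level. If the crystals still show nothing, divide by the detection limit and report a lower bound. Consider dropping the second recrystallisation only if that detection limit is comfortably below your specification.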